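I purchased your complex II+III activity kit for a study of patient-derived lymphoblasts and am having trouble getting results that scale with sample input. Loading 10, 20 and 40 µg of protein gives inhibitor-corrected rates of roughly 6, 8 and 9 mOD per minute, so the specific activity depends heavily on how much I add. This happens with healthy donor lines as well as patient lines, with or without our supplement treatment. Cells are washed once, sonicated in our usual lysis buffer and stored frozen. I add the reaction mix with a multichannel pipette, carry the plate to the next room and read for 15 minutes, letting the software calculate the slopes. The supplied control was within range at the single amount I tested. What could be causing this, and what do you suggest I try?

Most likely, the reaction slows before or during your read, so the 15-minute slope underestimates the higher loads. Check your existing traces for early flattening or higher starting absorbance, and refit the first linear minutes.

- Start reactions at the reader, one column at a time, reading every 10 to 15 seconds. Try 2.5, 5 and 10 µg, and dilute the control too.
- If traces are straight but rates still plateau, suspect your lysis buffer, since detergent disrupts transfer between II and III. Equalize buffer volumes and spike some into the control. If it inhibits, freeze-thaw fresh pellets in detergent-free 20 mM phosphate buffer.

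Preincubate with succinate for 10 minutes to activate complex II, then compare all lines at one load within the proportional range.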